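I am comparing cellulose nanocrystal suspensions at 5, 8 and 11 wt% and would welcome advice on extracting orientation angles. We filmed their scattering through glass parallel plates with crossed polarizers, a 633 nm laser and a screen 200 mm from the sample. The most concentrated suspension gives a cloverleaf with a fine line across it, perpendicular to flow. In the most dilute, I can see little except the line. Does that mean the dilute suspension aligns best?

You cannot tell yet. The fixture or optics can generate that line between crossed polarizers, and it would dominate wherever the sample scatters weakly.

1. Most importantly, film the empty plates at your usual settings through several lower-plate angles, and ideally upper-plate angles. Such lines can come and go with rotation, so one clear frame is insufficient. How often instruments do this is not established, so test yours.
2. If the line appears, clean the glass and optics and remeasure. Cover whatever persists in the blanks with one sector mask for all concentrations, counting those pixels as missing. Subtracting a single background is unreliable.
3. Plot intensity against azimuth in a fixed band clear of the beam stop, using q = (4π/633 nm)sin(θ/2) and θ = arctan(r/200 mm), where r is distance from the beam center.
4. Quote angles only when all four lobes are reproducible, opposite pairs lie about 180° apart, and modest mask changes leave them stable. Otherwise, call them unresolved.

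Leave the line unmasked if no blank shows it, and confirm that it returns under shear after cleaning and reloading.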